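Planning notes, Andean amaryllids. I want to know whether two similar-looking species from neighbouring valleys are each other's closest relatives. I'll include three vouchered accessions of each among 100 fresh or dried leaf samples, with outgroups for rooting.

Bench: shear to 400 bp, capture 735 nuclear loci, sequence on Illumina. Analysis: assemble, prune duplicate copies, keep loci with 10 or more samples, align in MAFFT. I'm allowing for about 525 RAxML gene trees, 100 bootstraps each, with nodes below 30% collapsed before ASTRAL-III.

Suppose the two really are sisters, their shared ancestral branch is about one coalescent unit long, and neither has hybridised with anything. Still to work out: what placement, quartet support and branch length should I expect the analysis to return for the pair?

Expected result: the two species come out as sisters, with their six accessions forming one clade. Quartet support for that branch should be roughly 0.75, local posterior probability close to 1, and length about one coalescent unit, probably a little under.

Reasons: under the coalescent, the fraction of gene quartets matching a branch of length t is 1 − (2/3)exp(−t). At t = 1, that is about 75%, leaving about 12% for each alternative. Without hybridisation, the two alternatives should be about equally common. Across hundreds of loci, that majority is decisive. Errors in the gene trees add some discordance, which ASTRAL reads as a shorter branch: 70% agreement, for example, would give about 0.8 units. Collapsing weak nodes limits this noise.

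Could admitting loci with only 10 of the 100 samples skew the placement? ASTRAL scores only the quartets present in each gene tree, and dropping other samples does not change a quartet's expected frequencies. Sparse loci simply contribute less. To mislead, recovery would have to favour loci with a particular wrong history, or leave very few covering the pair and its neighbours. Capture failures mostly reflect DNA quality and distance from the baits, and three accessions per species give good cover. Even 100 informative loci would split roughly 75:12:12, with a standard error of about four percentage points on the majority. Keep the 10-sample threshold and run as planned.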